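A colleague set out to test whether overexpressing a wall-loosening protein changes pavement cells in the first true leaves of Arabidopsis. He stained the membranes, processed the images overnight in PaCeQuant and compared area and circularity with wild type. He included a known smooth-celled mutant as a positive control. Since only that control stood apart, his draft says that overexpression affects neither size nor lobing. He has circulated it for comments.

Remeasure cells chosen without the software: conceal the genotypes and trace every unclipped, in-focus cell meeting a diagonal across each field. Automatic segmentation can overlook the biggest, most convoluted cells, erasing an increase while leaving the smooth control obvious. The evidence for this is slim, so see whether the traced cells it overlooked differ from those it recognized. If they do, or the methods give different genotype effects, report traced area and circularity with plants as replicates. The draft's claim stands only if confidence intervals from the tracings exclude meaningful changes.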